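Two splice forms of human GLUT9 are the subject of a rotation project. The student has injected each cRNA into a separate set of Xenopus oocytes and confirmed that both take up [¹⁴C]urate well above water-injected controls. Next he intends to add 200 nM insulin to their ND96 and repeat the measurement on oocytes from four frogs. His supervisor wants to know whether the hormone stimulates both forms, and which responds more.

**1. Why might his plan mislead him?**

He relies on the oocyte's endogenous receptor. ND96's 2 mM K⁺ can hide severalfold stimulation and even reverse which form appears more responsive.

**2. What should he change?**

He should replace KCl with equimolar NaCl throughout insulin treatment and uptake. ND96 should run alongside, with untreated and water-injected controls for each medium.

**3. How should he compare the forms?**

From background-corrected basal (B) and stimulated (S) uptake, he should calculate both S/B and S − B, because removing K⁺ can shift baselines unequally. Neither establishes a ranking in vivo.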